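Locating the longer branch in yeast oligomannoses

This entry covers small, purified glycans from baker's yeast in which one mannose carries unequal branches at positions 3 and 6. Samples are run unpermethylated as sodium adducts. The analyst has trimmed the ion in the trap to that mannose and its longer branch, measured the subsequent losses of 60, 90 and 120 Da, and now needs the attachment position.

Most people first pick the tallest peak, which can indicate the wrong branch.

1. Note the final cleavage, because 1→6 gives 60:90:120 losses near 5:3.5:1 after core removal but near 4:6:1 after 3-arm removal.
2. Call 1→3 only when the 90 Da loss leads both others at least fivefold, since pure 1→6 can produce a smaller lead.
3. Repeat in the opposite order, because switching between those two patterns supports 1→6 without implying a mixture.
4. Confirm both patterns on a known oligomannose, as their generality is little tested.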